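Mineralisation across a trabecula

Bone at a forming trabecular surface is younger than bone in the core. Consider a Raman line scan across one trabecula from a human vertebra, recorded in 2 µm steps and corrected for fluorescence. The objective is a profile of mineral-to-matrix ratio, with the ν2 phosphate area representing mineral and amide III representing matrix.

Give the organic shoulder near 393 cm⁻¹ its own Gaussian, and exclude it from the mineral area. Fit it over 375–500 cm⁻¹ together with four phosphate Gaussians, initially at 420, 430, 450 and 460 cm⁻¹, whose areas are then summed. Keep all heights non-negative and the phosphate widths limited. Direct integration includes the shoulder and exaggerates mineralisation, particularly at the young surface. Baseline anchors belong near 375 and 500 cm⁻¹, because one placed within 380–410 cm⁻¹ subtracts real phosphate. A sound fit leaves no residual pattern beneath the shoulder.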